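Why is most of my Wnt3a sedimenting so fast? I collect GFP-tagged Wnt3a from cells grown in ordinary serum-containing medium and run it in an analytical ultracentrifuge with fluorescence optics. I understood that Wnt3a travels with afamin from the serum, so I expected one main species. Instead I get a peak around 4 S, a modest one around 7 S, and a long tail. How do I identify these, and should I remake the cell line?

Before touching the cells, check the serum label and ask whoever aliquoted it whether it was inactivated at 56 °C. That treatment reduces formation of the Wnt3a–afamin complex, probably by damaging afamin. A weak 7 S peak with mostly large assemblies is the expected outcome. Even unheated serum leaves about half the signal in large forms.

1. Make three media in parallel from one serum lot: unheated, heated, and heated plus purified afamin. Do the heating before culture. This is the most informative step, as the effect needs measuring for your lot and heating time. Collect medium from nonexpressing cells too.
2. Use low-fluorescence medium and run at 42,000 rpm and 20 °C. Skip detergent and concentrators, which can alter the assemblies.
3. Fit the sedimentation coefficient distribution, c(s). Measure viscosity η and density ρ, then apply s20,w = s × (η/ηw) × (1 − v̄ρw)/(1 − v̄ρ), where v̄ is partial specific volume and w means water at 20 °C.
4. Assign 7.0 S to the afamin complex, 9.6 S to a probable trimer, and anything beyond to larger assemblies. Monomer should be negligible. A 4.2 S peak shared with the blank is albumin-associated background.
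5. Compare fractions of total area, since height understates a broad tail. Don't give the larger peaks masses, as they move on dilution.
6. Confirm that afamin immunodepletion shrinks the 7 S peak and that supplementation rescues it after heating.
7. Compare reporter activity per background-subtracted GFP fluorescence. The large material appears to remain active.
8. Co-culture with cells secreting the Frizzled8 cysteine-rich domain or sFRP2. Expect a shift to about 6.0 S or, less efficiently, 5.4 S, respectively. Inactive, disulfide-linked mutant oligomers respond poorly to Frizzled8.

If you need the afamin complex, switch to unheated or supplemented serum. Bear in mind that this picture comes mostly from tagged mouse Wnt3a in L cells. The trimer assignment leans partly on purified protein, larger species may include serum components, and other Wnts need separate testing.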